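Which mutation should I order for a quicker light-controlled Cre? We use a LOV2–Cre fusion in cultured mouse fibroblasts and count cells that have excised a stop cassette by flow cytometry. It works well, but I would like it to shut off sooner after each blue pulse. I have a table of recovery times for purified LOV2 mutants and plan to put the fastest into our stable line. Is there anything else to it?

Order several, and expect higher dark activity. Mutations that speed or slow recovery often damage the switch in a fusion, possibly because the same residues stabilize the dark fold. Excision is permanent, so leak would accumulate the whole time you were expanding that line.

Test each candidate beside the parent, lit and unlit, with matched growth times and temperature. Measure the ceiling, meaning the conversion reached under prolonged light. Report the dark fraction on its own, then calculate induction as (light − dark)/(ceiling − dark). Discard anything leaky or unresponsive.

Give the survivors pulses with periods of 10 and 60 seconds, lit for 10–50% of the time. A faster variant lags the parent across long dark gaps and catches up as they shorten, whereas a weakened enzyme stays behind. Your table cannot replace this test, because a tenfold gain in purified LOV2 may shrink to about twofold in the fusion.

The evidence for leak comes from one fusion, and other labs' results are mixed, so let your own unlit wells decide.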